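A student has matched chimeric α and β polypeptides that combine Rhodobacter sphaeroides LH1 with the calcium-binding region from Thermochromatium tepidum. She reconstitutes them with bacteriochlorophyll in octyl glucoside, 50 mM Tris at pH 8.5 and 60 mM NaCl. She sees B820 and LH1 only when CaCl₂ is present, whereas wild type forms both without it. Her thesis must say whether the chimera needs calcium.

**What should she calculate before concluding anything?**

She needs the ionic strength, I = ½Σcz², where c is molarity and z is charge. Tris supplies about 0.015 M and NaCl 0.060 M, totalling 0.075 M. As little as 0.06 M can make a marginal chimera's calcium-free assembly undetectable.

**Would her wild-type result, or a repeat in classic phosphate buffer, rule out a buffer problem?**

Neither would. Wild type withstands salt that a chimera may not. Classic 50 mM phosphate takes her higher still, to about 0.12 M, and precipitates calcium.

**What should she do and report?**

She should repeat near 0.02 M, omitting NaCl and mixing 435 mg Tris base with 221 mg Tris hydrochloride per 100 mL. After forming B820, she should chill portions with and without 5 mM CaCl₂ to 4 °C and compare complex-to-free-pigment ratios. Weaker but visible calcium-free assembly means enhancement, reported with its fold change and ionic strength. An absent band means only that none was detected there. Because the threshold is tentative, she should also test graded salt additions.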